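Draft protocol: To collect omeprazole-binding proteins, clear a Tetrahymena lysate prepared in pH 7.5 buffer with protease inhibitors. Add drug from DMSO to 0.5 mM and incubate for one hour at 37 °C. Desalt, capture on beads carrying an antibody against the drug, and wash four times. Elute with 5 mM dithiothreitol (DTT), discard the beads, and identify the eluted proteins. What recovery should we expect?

Comments: Recovery here rests on cutting a bond whose identity is assumed from the compound's behaviour elsewhere. If the condition that normally steers the reaction is missing, a different bond may form, and a selective release step will select against it.

The missing condition is acid, which converts omeprazole to its disulfide-forming state. Proteins attached in some other way could go into the bin with the beads, and a sparse eluate would be misread as a short list of targets.

Recovery may therefore be poor. At neutral pH, unactivated omeprazole can form cysteine adducts that resist reduction, probably by bonding sulfur to benzimidazole C2. With Giardia triosephosphate isomerase, DTT ends further inactivation without freeing thiols or reviving the enzyme. Evidence from one protein cannot predict a whole lysate, so amend the protocol as follows.

1. Run unacidified drug, acid-activated drug and solvent alone, all at a final pH of 7.5. The acid-activated arm should give DTT-releasable material.
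2. Elute with 5 mM DTT for 15 minutes, and keep the beads.
3. Strip them in hot SDS, and compare both fractions with the solvent control.
4. Examine drug-dependent proteins in the stripped fraction by tandem mass spectrometry after denaturing reduction, allowing for benzimidazole-only and two-ring adducts on cysteine.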